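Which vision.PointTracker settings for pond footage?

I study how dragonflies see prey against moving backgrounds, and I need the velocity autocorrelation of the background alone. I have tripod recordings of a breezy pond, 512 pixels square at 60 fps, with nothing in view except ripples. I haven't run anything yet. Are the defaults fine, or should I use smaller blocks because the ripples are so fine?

Best answer: Use much bigger blocks and a single pyramid level.

```matlab
t = vision.PointTracker('NumPyramidLevels',1, ...
    'BlockSize',[129 129],'MaxBidirectionalError',8);
```

With small blocks, including the default 31, points can suddenly hop a long way, which drags your autocorrelation down. The likely explanation is that changing ripples are easily confused. A big block contains lots of them, and one level stops the search from ranging far. The 8 matters too, as a solid-object tolerance of 0.25 pixels can cost you most of your trajectories.

Start minimum-eigenvalue points mid-interval, run 32 frames forward and backward, and repeat for many intervals. Take v(t) = x(t+1) − x(t) and remove one mean shared by all tracks. Per-track means would create negative correlations at long lags.

These numbers were tuned by eye on little footage, so watch overlays at widths of 31, 65 and 129, checking velocity spikes and track survival. Only downsize if hops stay equally scarce. You will lose fine detail, overlapping blocks won't be independent, and what you get is image motion, which need not equal water velocity.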